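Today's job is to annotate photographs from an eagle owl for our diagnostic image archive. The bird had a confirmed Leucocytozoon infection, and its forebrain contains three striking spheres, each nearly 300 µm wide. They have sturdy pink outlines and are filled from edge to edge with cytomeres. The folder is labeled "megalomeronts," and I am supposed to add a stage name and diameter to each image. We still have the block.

Those outlines could be vessel walls enclosing many ordinary meronts, and neither size nor cytomeres would tell me. I will request smooth muscle actin staining and serial H&E, then look for lining cells, red cells behind an unbroken wall, and side branches. If actin and anatomy both point to a vessel, my caption becomes "intravascular meront cluster." I will keep "megalomeront" only if I find one enlarged host cell with its giant nucleus, and otherwise write "stage undetermined." The approach has little validation, so I want several features agreeing across sections.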